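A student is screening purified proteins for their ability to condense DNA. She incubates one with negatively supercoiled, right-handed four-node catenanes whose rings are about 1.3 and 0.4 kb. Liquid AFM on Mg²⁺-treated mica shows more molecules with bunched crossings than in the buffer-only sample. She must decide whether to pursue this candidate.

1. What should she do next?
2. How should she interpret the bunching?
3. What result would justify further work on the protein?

1. She should check for nicking by running deproteinized DNA on a gel beside untreated and deliberately nicked catenanes, then imaging all three.

2. Contaminating nuclease could explain it without any condensing activity. Magnesium deposition erases most plectonemes, while right-handed linking promotes a positive loop that negative supercoiling resists. Nicking removes that resistance, so crossings can gather. This mechanism remains provisional, which makes her nicked control essential.

3. Further work is justified if the DNA stays supercoiled and the extra bunching disappears when the protein is removed.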